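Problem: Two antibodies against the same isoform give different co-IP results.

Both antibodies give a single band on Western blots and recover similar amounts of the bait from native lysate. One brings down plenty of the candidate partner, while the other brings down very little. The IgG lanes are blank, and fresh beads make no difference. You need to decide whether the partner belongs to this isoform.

Possible cause: One antibody may disturb the complex, but the one recovering more partner may also be capturing a related isoform. Selectivity on a denaturing blot does not guarantee selectivity in lysate, and IgG cannot reveal this fault.

Action: Compare the target regions across the bait's relatives. Probe input, IgG and IP lanes for the partner, bait and each plausible relative with selective antibodies, using duplicate membranes for proteins that migrate together. Include relatives undetectable in the input, since precipitation concentrates them. Then repeat both pulldowns identically in bait-knockout lysate. This distinguishes direct capture of a relative from its recovery in oligomers with the bait.

Interpretation: If the relative and partner disappear from the knockout IP but remain in its input, recovery depends on the bait. If both persist above IgG, that antibody cross-reacts and cannot assign the isoform. Compare inputs, because an increase in the relative after knockout can exaggerate the effect.

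Remedy: Use an antibody that passes the knockout IP, or capture each tagged isoform separately at comparable expression.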